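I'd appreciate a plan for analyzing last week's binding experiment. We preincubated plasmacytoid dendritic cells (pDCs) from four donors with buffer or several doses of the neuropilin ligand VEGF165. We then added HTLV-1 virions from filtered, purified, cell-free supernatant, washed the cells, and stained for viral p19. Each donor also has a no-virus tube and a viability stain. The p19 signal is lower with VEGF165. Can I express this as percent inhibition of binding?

Yes, a standard competition analysis fits. I would hesitate if you had presented the virus on intact infected cells or in their isolated surface matrix. Embedded virions can escape a competitor that works on free ones, and a long, multivalent reagent such as heparin may even promote adhesion. Your input was purified free virus, so that concern does not apply.

Gate on live, single pDCs and take the median p19 fluorescence of each tube. For every donor and dose, calculate percent inhibition as 100 × [1 − (treated − background) / (buffer control − background)], using that donor's no-virus tube as background. Confirm that the buffer control sits well above background and that viability is similar across doses.

Plot each donor's curve, then summarize with donors as the replicates. Fit a half-maximal concentration only if your doses define both plateaus. Inhibition may be partial, because the virus also uses other surface molecules.

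You can then report that VEGF165 reduces binding of cell-free HTLV-1 to pDCs, keeping the words "cell-free" in your conclusion.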